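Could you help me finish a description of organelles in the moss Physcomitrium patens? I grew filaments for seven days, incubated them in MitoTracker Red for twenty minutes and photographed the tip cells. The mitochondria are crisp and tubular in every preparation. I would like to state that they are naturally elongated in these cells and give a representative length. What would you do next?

First, measure unstained moss that stably expresses a matrix-targeted fluorescent protein, and base your statement on that. Your dye can exaggerate mitochondrial length in Arabidopsis, and repeated staining cannot expose an error common to all preparations. Support is sparse even there, so test moss directly. Give reporter cultures either dye or solvent alone, with otherwise identical handling, and measure both through the protein's fluorescence. Average the culture medians and calculate 100 × (stained / mock − 1), including a confidence interval. Meanwhile, describe your tubules as stained mitochondria whose length may be inflated.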